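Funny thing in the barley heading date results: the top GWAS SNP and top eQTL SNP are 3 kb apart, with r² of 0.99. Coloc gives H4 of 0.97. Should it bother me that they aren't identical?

It shouldn't. At r² of 0.99, the two SNPs carry almost identical information, so sampling noise or a single different genotype call can decide which ranks first. Coloc weighs evidence across the region and does not require matching lead SNPs, and an H4 of 0.97 is strong support for a shared signal.

Report it as a colocalization, giving both SNPs, their r² and H4. For follow-up, work from the 95% credible set, which you can build from the SNP.PP.H4 column, because with barley's long LD the causal variant could be either SNP or another one linked to them.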